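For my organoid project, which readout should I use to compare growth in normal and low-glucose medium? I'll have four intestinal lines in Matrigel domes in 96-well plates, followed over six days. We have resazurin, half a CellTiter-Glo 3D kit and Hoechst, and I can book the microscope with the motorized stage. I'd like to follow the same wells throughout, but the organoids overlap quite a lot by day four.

Use brightfield imaging on the motorized stage, and measure organoid area over time. Resazurin reduction and ATP both depend on metabolism, so low glucose could shift either signal without a matching change in growth.

You can reduce the overlap by seeding more thinly. Start with about 30 to 50 similarly sized fragments in a centered 5 µL dome, with five or six wells per line and condition. Warm the plate beforehand so the domes set quickly, fill the outer wells with PBS, and put both media on each plate. Change the medium daily in both groups, about 100 µL per well, so that low glucose doesn't become no glucose. Remember that conditioned medium brings its own glucose.

Image each whole dome daily at 4x, taking a z-stack at 50 to 100 µm steps. Make a focused projection, segment it in Fiji or ilastik, and express total area relative to that well's day one value. Overlap makes total area underestimate late growth, so also follow 10 to 15 organoids per well, chosen on day one and measured in their own focal planes. Many that overlap in projection are separate in depth. If a pilot still looks crowded, make days one to four your main comparison.

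Because a swollen lumen can pass for growth, confirm the result on day six by dissociating with TrypLE and counting Hoechst-stained cells, pooling wells if necessary. Save Hoechst for that endpoint, since repeated staining and UV exposure can slow growth. Repeat across three passages and compare the media within each line, treating wells as technical replicates.

CellTiter-Glo 3D is useful if you later need a quick endpoint for many plates, and resazurin is the fallback for repeated readings if microscope time runs out. For either, first check that signal per cell is similar in the two media.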